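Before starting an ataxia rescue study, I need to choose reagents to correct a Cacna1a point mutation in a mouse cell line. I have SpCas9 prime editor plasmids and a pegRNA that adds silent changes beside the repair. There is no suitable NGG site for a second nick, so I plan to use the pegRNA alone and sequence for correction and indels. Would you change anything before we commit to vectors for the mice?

Yes, look for an edit-matching (PE3b) nicking guide with an NAG PAM, which standard searches skip. With designs like yours, such a guide raises editing roughly 1.4-fold, with very few indels, at a site in a mouse cell line. Your locus may differ.

Test it against a non-targeting guide in triplicate, adding an NGG guide if the edited sequence offers one. Match editor, pegRNA and total guide amounts, and sequence untreated cells too. Advance whichever corrects most with acceptable indels, and schedule another indel measurement in the mice.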